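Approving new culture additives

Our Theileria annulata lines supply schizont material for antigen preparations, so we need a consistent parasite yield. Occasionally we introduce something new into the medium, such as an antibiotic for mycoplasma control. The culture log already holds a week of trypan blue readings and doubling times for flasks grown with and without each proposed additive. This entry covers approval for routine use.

1. Check parasites even when flasks thrive. Some compounds rival buparvaquone in lowering load while hosts grow normally for days. How many do so is unknown.
2. Stain treated and vehicle cultures with DAPI and a parasite nuclear marker, because trypan blue reports only host survival.
3. Count parasite nuclei in at least 50 cells per condition in three runs, since depleted cells may remain infected.
4. Calculate loss as 1 − (additive mean / vehicle mean). Withhold approval if it exceeds control variation, because yield could suffer despite normal doubling times.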